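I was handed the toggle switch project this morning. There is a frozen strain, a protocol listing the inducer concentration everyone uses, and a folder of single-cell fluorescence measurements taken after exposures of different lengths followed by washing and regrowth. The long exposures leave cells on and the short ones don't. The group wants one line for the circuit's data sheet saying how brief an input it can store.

Where did that concentration come from? Probably someone chose it because it worked when left in the culture. That tells me little about how quickly it disables the repressor. If I simply pick the first successful time in the folder, I could write down hours for a switch capable of responding in half an hour.

So I need two axes. I'll use one, two and a half, five and ten times the protocol dose, each for 15, 30 and 60 minutes and one proven duration. Merely doubling it could miss the threshold. I can't assume a gain in this circuit, but the grid will show me.

I'll wash twice, allow several doublings and score cells against an uninduced sample. I also need growth checks, and a version without the feedback repressor that goes dark again.

First we must agree what fraction counts as stored, because the response may level off well below everyone switching. Then I'll push the dose to a plateau or toxicity, tighten the timing and check persistence. My line will contain duration, dose, fraction and time since washout.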